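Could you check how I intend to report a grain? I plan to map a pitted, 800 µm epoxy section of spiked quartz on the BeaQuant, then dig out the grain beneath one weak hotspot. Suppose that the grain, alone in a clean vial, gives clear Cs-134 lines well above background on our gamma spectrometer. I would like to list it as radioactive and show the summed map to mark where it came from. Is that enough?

Yes, it is. A weak spot in thick epoxy is doubtful when the gas detector is your only evidence, because surface air pockets produce such spots too. That is when you would thin the section to under about 100 µm and compare the spot's counts over time with those of confirmed particles. Your claim, however, would rest on gamma lines from the isolated grain, measured on a separate instrument. No air pocket could produce those. File the spectrum with its background measurement, use the map for location, and report the grain as containing Cs-134.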